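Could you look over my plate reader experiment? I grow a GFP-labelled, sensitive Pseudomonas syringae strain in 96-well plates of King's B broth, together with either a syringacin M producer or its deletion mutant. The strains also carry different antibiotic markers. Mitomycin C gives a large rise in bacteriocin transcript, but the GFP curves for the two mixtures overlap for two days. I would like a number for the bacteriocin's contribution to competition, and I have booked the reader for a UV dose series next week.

I would use that week to dry the mixed cultures and let them regrow. Syringacin M has no known dedicated lysis gene, so your induced cells are probably keeping the protein inside, and UV is likely to meet the same obstacle. Drying frees it, probably from dying producers. Cells in broth never experience this, so move the competition onto discs.

1. Wash overnight cultures, adjust them to OD600 0.01, and combine the GFP strain 1:1 with each partner separately.
2. Lay 6 mm filter paper discs on King's B overlaid with 0.5% agar containing 1 mM CaCl₂, which improves activity. Add 5 µL of mixture per disc and grow for 16 hours at 28°C.
3. Put the discs in an empty, open dish inside a sealed box holding saturated MgCl₂, which gives about 33% humidity. Leave them for 4 hours at room temperature. Keep undried discs of both mixtures.
4. Move the discs to fresh calcium overlay plates without rinsing away the freed protein. Continue at 28°C until 48 hours after spotting.
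5. Resuspend the cells and count both strains using your antibiotic markers, since GFP can persist in dead cells. Harvest spare discs immediately before and after drying too.

The number you want is log10(GFP strain CFU with mutant / GFP strain CFU with producer). Expect about zero for undried discs and a positive value after drying and regrowth. You need the mutant because drying also kills bacteria directly.

Producer counts should drop about a hundredfold, and producer and mutant should recover equally. Adjust the drying time if the loss is very different. If suppression remains absent, immunoblot cell-free washes of dried and undried discs using a tagged bacteriocin.

Support for this is limited to one strain pair, and some other induction regimen might work, so a UV arm is a reasonable extra.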